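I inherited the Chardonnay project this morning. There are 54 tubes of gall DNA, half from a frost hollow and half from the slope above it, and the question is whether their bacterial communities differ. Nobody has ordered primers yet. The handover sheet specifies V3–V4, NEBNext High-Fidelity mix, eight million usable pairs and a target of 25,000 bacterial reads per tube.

Most of this DNA will be vine, so conventional primers would chiefly buy me chloroplast reads. I will align against both organelles and finish the reverse primer at a position conserved in bacteria but different in chloroplast. One mismatch there can suppress chloroplast almost completely without a blocker.

Will it survive the PCR, though? This mix proofreads, so I should expect the mismatch to be cut away and amplification to resume. One unexplained exception in galls is too little to lean on. I will specify a phosphorothioate bond between the two terminal bases today, keeping non-proofreading Taq as my fallback.

I also need a database check requiring five perfectly matched final bases, since Cyanobacteria and some others will drop out.

With the evidence mixed across labs, I will sequence a few extracts from each location using old and new primers. Only confirmed suppression justifies provisionally expecting 30–90% bacteria and a mostly mitochondrial remainder. If my lowest fraction is 0.3, a pooling margin of 1.5 gives 8,000,000 × 0.3 / (25,000 × 1.5) = 64 places, which is enough.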